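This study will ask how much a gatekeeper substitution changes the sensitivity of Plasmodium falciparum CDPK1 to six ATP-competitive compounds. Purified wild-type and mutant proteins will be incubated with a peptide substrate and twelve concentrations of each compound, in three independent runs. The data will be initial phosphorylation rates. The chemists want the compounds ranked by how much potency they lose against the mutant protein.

The analysis will be a direct comparison of IC50 values. Gatekeeper comparisons become confounded when a lack of resistance in growing cells is used to dismiss a target, since mutant CDPK1 has about half the usual activity and parasites carrying it remain at least as sensitive as wild type. Here both the measurements and the question concern purified protein, so the ordinary comparison applies.

Both proteins will be assayed at the same ATP and peptide concentrations, within the linear range of the reaction. After subtraction of the no-enzyme background, rates will be expressed as a percentage of the same protein's vehicle control. A four-parameter logistic curve will be fitted for every protein, compound and run.

For each run, we will calculate log10(mutant IC50/wild-type IC50). The mean and its 95% t interval will be back-transformed to give the fold loss of potency. Where the mutant never reaches 50% inhibition, the ratio will be given as a lower bound. The chemists will receive the six compounds ranked by these ratios, largest first.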